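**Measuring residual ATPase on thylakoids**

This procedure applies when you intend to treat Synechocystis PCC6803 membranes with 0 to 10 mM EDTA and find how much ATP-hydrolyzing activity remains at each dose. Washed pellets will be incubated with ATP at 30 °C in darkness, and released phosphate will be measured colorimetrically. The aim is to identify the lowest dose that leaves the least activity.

EDTA-treated Synechocystis membranes retain very few phycobilisomes. That matters for light-driven NADPH production, where membranes stripped at 10 mM need their antennae restored before the rate is judged. ATP hydrolysis in darkness requires no light harvesting, so this titration needs no add-back.

1. **Start each dose with equal membrane amounts.** Match incubation and sonication as well, so that EDTA is the only variable.
2. **Wash every sample twice into buffer containing MgCl₂.** Released F1 can still hydrolyze ATP, and leftover EDTA would bind the metal ions that the enzyme needs.
3. **Use phosphate-free wash and assay buffers.** Carried-over phosphate would swamp the signal.
4. **Incubate equal amounts of chlorophyll with ATP, sampling at several times.** This lets you take rates from the linear part of the reaction.
5. **Subtract time-zero readings and a membrane-free blank rate.** These account for background phosphate and spontaneous ATP breakdown.
6. **Plot activity relative to the sample without EDTA.** Read the curve directly, and choose the lowest dose at which it bottoms out.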